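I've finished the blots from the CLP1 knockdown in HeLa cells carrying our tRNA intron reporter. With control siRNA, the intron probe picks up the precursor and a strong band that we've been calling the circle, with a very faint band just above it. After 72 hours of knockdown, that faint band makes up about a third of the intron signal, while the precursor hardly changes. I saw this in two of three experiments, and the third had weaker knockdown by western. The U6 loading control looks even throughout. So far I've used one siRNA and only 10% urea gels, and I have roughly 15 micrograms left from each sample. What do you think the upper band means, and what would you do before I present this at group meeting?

My best bet is that the upper band is linear excised intron. TSEN leaves a 5′ hydroxyl that CLP1 can phosphorylate, favouring decay, so knockdown could let the linear form accumulate. However, I wouldn't trust the circle assignment yet. Phosphorylation also blocks ligation by RTCB, so losing CLP1 could increase circles, which often run above their linear form on 10% gels. Your labels could therefore be reversed. A tailed intron or a second form of the circle is less likely.

First, run about 2 micrograms each of control and your best knockdown on 6% and 12% urea gels with an RNA ladder and, ideally, a linear intron transcript. Linear RNA keeps its apparent size, whereas a circle looks larger at the higher percentage. If both bands are linear, they may differ only in phosphorylation, since the hydroxyl form runs slightly slower. If both are circular, they may differ in folding or base modification, since circles with the same junction can run as a doublet even in urea. In that case, excise each band and sequence its junction after RT-PCR with divergent primers before suggesting different cleavage sites.

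Next, use 2 micrograms each for RNase R and mock digests. Spike in the linear transcript as a digestion control, because structure or a cyclic phosphate can protect linear introns. Pretreating with T4 PNK without ATP removes that phosphate. This leaves about 7 micrograms per sample. If the result is ambiguous, cut with RNase H and one intron oligo, which gives one nearly full-length product from a circle and two fragments from a linear intron. Junction RT-PCR on total RNA won't tell you which band is which.

From your existing blots, quantify each band against U6 on unsaturated exposures. A rise in total intron suggests stabilization, while a gain at the strong band's expense suggests altered processing. Show all three experiments against knockdown efficiency, since the weaker one fits a dose dependence.

Order a second siRNA now and plan an siRNA-resistant rescue with wild-type and kinase-dead CLP1. Group meeting needn't wait for those. I'd present it as an intron species that accumulates with one CLP1 siRNA, with its identity still being tested.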